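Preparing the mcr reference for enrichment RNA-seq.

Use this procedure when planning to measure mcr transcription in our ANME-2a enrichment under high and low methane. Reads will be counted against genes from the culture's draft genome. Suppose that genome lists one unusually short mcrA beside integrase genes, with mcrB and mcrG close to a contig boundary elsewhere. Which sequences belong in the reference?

1. Search the DNA between mcrG and the boundary against full-length McrA in six frames. Similar ANME-1 drafts contain unannotated mcrA there, and ANME-2a conceivably does too.
2. Align any hit and the short gene to that protein. Overlap with different neighbors suggests two loci, while complementary contig-end pieces fit one.
3. Extend uninformative ends by PCR and sequencing, because an omitted copy's reads can be credited to the short gene.
4. If two loci are supported, include both, compare them using uniquely mapping reads, and let the fragment represent the operon's mcrA.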